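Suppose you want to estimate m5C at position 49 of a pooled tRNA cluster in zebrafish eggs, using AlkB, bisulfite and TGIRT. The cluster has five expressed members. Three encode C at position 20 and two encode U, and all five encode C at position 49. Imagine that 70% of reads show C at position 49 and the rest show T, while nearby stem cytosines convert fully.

**When can pooling make uridine look like m5C?**

It can do so when some expressed members encode U at the queried position and are misread as C, as is suspected at zebrafish Met-CAT position 20.

**Could that explain this signal?**

No. All five members encode C at position 49. Their differences at position 20 contribute nothing to this count.

**What should you report?**

Use ordinary C/(C+T) scoring, with no dilution correction. The neighbouring stem cytosines convert and the site is far from the 5′ end, so report about 70% m5C at position 49.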